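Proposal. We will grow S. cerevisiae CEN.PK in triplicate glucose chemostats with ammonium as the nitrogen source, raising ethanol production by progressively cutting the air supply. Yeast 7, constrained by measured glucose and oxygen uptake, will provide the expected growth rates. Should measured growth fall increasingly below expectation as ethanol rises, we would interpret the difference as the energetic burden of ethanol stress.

Review. The treatment also changes which constraint governs the reference calculation. An optimized benchmark can become less realistic as a limit tightens, since erroneous routes around that limit grow more valuable. Its drift then mimics a dose response.

Cutting the air raises the glucose-to-oxygen ratio along with ethanol, and at high ratios Yeast 7 overpredicts growth through a loop involving unsupported mitochondrial aspartate transport. The anticipated shortfall would appear even if ethanol were harmless.

The two uptake constraints are therefore insufficient. Please set that transporter, r_1117, to bounds of (0, 0) throughout, and show residuals against the uptake ratio for both versions. If a gap persists only at high ratios, examine a flux-minimized solution at optimal growth for further loops, and eliminate their unsupported steps individually before attributing anything to increased ATP maintenance.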